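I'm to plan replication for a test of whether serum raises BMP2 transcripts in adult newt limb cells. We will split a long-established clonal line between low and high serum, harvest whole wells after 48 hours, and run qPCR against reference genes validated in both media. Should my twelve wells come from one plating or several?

The obvious fear is that serum shifts the reference genes, but they are validated under both conditions.

What gives me pause is crediting a whole lysate's signal to one cell type. Anything else that contributes would inflate its apparent output, much as dye meant for virus-like particles can sit mostly on vesicles purified alongside them.

In regenerating adult newt limbs, that extra source can be nucleated red cells, which express BMP2 and TGFβ1 and gather in blastema vessels, mimicking induction in resident cells. Labs disagree about this, so with limb tissue I would check erythrocytes directly. But the effect requires blood in the sample, and a long-established clone has none. These transcripts belong to the cultured cells.

Ordinary replication will do, then, with no wells or assays reserved for blood. I'll run six independent platings, each with one well per medium, and analyse the paired differences in normalised Ct, counting each plating as one replicate.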